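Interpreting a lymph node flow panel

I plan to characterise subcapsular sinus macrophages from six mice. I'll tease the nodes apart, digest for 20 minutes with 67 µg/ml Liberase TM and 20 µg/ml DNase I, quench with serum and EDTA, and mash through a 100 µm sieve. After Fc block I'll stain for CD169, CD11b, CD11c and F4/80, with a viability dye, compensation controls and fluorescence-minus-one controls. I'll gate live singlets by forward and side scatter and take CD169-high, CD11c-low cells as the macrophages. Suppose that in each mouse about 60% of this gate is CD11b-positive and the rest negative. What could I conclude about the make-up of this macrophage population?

The tempting reading is that there are two macrophage subsets, but this requires every gated cell to make its own CD169. Subcapsular sinus macrophages are fragile and poorly recovered, and teasing, digestion and sieving shed membrane blebs that stick to neighbouring lymphocytes. A lymphocyte carrying these can be CD169-bright, CD11c-low and viable, and still pass a singlet gate. Fc block and fluorescence-minus-one controls cannot reveal this, because the staining is specific.

Lymphocytes so greatly outnumber recovered macrophages that coating even a fraction of a percent could supply much of the gate. Since these macrophages normally express CD11b, the negative 40% is especially suspect. Blebs also carry CD11b, so the positive 60% is not necessarily pure, and it may include F4/80-positive medullary macrophages.

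The split therefore cannot establish the make-up of the macrophage population. The CD11b-negative events are most likely largely fragment-bearing lymphocytes, and consistency across six mice would simply reflect consistent processing. Adding CD3, TCRγδ, B220, NK1.1, CD127 and CCR6 would identify the likely carriers, while imaging cytometry or microscopy of sorted cells would distinguish CD169 patches from continuous membrane staining. Any proposed subset should then be confirmed in intact node sections.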